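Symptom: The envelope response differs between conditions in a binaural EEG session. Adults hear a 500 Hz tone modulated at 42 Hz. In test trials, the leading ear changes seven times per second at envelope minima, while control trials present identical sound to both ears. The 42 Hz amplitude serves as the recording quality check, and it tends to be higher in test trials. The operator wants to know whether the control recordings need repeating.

Most people first reseat the electrodes and record longer epochs. Neither helps if the extra amplitude comes from the switching response. That response is not sinusoidal, and its sixth harmonic falls exactly at 42 Hz. Although an isolated phase change can suppress the envelope response, expect a modest increase with regular switching like this.

Before discarding anything, cut epochs containing whole switching cycles, average their complex spectra, and then take magnitudes. Inspect multiples of 7 Hz in both conditions, especially 35 and 49 Hz. Compare any test-trial peaks there with the difference between conditions at 42 Hz. Similar sizes make overlap plausible, though unproven, since periodic modulation of the envelope response could also produce them. Do not subtract these magnitudes, because the components combine according to phase.

If overlap is plausible, take envelope amplitude from control trials, and assess quality from nonharmonic noise bins and artifact rejection rates.

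To make the check safer in future sessions, modulate near 80 Hz, where the harmonics have largely faded. Here, 84 Hz preserves the switch timing.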